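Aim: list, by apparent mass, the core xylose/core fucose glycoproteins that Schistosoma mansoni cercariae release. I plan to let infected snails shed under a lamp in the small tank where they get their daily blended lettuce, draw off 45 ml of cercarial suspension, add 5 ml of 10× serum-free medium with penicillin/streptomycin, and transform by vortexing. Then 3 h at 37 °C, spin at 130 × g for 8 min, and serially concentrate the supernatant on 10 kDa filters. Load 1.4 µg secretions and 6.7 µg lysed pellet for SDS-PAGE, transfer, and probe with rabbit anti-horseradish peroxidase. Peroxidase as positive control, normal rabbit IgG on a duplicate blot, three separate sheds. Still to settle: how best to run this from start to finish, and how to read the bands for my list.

Anti-peroxidase recognises core xylose and core α1,3-fucose whatever their source, and lettuce glycoproteins carry both. Tank water would make up 90% of the culture. Soluble lettuce and snail proteins would survive the spin and concentrate on the filters, potentially rivalling the few micrograms of secretions. Normal IgG would not expose them, and all three sheds could repeat them, so these bands could not be assigned to the parasite.

Instead, rinse the snails, shed in clean, food-free water, wash the chilled cercariae repeatedly, and transform in fresh medium. Process an uninfected-snail mock identically, loading an equivalent volume. Then list the apparent masses of secretion bands that recur in all three sheds and are absent from both the mock and the IgG blot.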